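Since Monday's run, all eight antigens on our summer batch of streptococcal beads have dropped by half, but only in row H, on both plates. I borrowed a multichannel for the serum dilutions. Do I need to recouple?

No, failing beads would affect every row. Most likely, one channel of the borrowed multichannel is delivering too little serum, through a poorly seated tip or worn seal.

Pipette dyed water at your serum volume and compare the levels in the tips, or weigh ten dispenses from the row H channel against a neighbour. If it's short, switch pipettes and tell the owner.

If it passes, check anything else that treats row H separately, such as the pipette used for detection or the washer manifold. Running one control serum in rows A and H, diluted with a single-channel pipette, will show whether the fault lies in those later steps.

Repeat the row H samples from fresh dilutions rather than doubling their values. If that row held standards or controls, review the results for both whole plates.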